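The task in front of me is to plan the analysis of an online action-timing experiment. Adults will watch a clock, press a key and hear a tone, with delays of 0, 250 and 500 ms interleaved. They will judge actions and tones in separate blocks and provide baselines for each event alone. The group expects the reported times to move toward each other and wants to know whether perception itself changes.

Means can tell me that reports moved, but occasional answers about the wrong event move them just as binding does, even with separate blocks. Pooling is no cure, because a false-report model can win overall while fitting only about one in five people best. Above all, I need individual, untrimmed trials.

1. I'll plot each person's longer-delay reports and compare counts near the other event with counts at the mirror-image position. A cluster following that event points toward false reports, two-sided outliers require a lapse term, and a displaced main peak shows something beyond rare errors.

2. With the action as time zero, baseline biases b and variances v give my null model: A ~ Normal(bA, vA) and O ~ Normal(delay + bO, vO). Their densities are fA and fO.

3. I'll fit an error rate p, using (1 − p)fA + p·fO for actions and (1 − p)fO + p·fA for tones.

4. For binding, I'll fit causal inference with a free prior c by simulating 100,000 pairs. Each has D = O − A, V = vA + vO + s², and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. I'll assume s = 10 ms and T = 250 ms. With probability q, the reports become A + D·vA/V and O − D·vO/V, and otherwise they stay unchanged. Other variants suit many people better, so using only this one may inflate my false-report group.

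5. I'll maximize each likelihood per person and choose the lowest AIC. Simulations with our delays and trial counts, including 2–4% errors, will show how well I recover parameters and models.

People best fitted by false reports may also bind, and dropping them weakens that model partly by construction. I'll therefore specify now that every result appears both with and without them.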